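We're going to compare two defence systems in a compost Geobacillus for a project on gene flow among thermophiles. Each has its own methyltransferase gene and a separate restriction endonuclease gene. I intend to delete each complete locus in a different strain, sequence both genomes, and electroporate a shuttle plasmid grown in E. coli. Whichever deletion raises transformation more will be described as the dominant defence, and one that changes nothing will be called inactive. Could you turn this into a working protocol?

I would change the deletions before ranking anything. A methyltransferase can keep a methylation-dependent nuclease elsewhere in the genome switched off. If either of yours does, removing its locus could exchange one defence for another, and you might call an effective system inactive. The genome sequence would look just as you intended. This has not been established for Geobacillus, but the precaution is simple.

1. Make two mutants, each missing one endonuclease and retaining both methyltransferases.

2. Choose a shuttle plasmid with recognition sites for both systems that remain unprotected in your E. coli host. Purify it from that host and from wild-type Geobacillus.

3. Electroporate equal amounts of each preparation into the wild type and both mutants. Keep your established growth, pulse and recovery conditions constant, and use independent batches.

4. Work out transformants per microgram and do the statistics on log values. For each system, fold restriction equals mutant efficiency divided by wild-type efficiency with the E. coli DNA. Expect a ratio close to one with the Geobacillus DNA.

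5. Before including any complete-locus mutant, transform it with matched amounts of plasmid from that same mutant, the wild type and E. coli, with independent preparations of each. A clear advantage for its own DNA over wild-type DNA suggests methylation-dependent restriction. Poor results with E. coli DNA alone could reflect the other restriction–modification system, which is still present. Similar results from all sources mean that the comparison is probably adequate for this plasmid.

6. Where a second barrier shows up, grow competent cells expressing the missing methyltransferase beside cells carrying empty vector. Repression of that barrier should improve transformation by methylated plasmid, while the mutant's own plasmid works well either way.

Describe any complete-locus results as net changes in transformation, and rank the two defences against this plasmid by the ratios from step 4.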